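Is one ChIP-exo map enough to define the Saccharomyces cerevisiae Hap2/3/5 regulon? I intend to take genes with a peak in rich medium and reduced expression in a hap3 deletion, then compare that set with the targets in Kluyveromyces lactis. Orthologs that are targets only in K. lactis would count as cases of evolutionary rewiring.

Best answer: That design could turn detection failures into apparent evolution. About one occupied Hap2/3/5 site in three can be absent from such a map. Those sites matter, because their genes rely on the complex about as frequently as genes at sites supported by ChIP and footprinting together.

Begin by measuring your map's recovery of targets established by other means. The better it does, the more you can read into an absence. Then search another high-quality ChIP dataset for the missed targets and for your responsive genes with motifs. A second map can recover most omissions, as ChIP-seq does for Rap1, albeit while calling around twice as many genes. Even a gene negative in both may be bound.

Put responsive genes with a promoter peak over a motif in the core regulon. List Hap3-dependent genes with only a proximal motif as candidates, since the predictive value of a motif alone remains open, and run your comparison with and without them. If known targets are still absent, footprint or mutate the motif before claiming that any candidate has been rewired.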